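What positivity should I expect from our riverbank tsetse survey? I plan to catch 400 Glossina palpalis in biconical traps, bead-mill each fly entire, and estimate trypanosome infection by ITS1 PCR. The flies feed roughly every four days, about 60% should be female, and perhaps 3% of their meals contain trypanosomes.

Milling everything discards the distinction between a resident and a passenger, and passengers then swell the total. Loose pigment accompanying a purified photosystem, for instance, absorbs light and gets mistaken for pigment built into the complex.

Your passengers are parasites in digesting blood, whose DNA reportedly remains in abdomens for up to eight days. Multiply 3% by eight and divide by four: up to about 6% of flies could test positive from meals alone, and you would call them infected.

Extract only the head and proboscis. Preliminary work suggests that residue clears there within 24 hours, bringing that background below 1%. The same extract detects T. vivax, T. congolense and Sodalis. Score T. brucei too, since several percent of heads can be positive, well above usual dissection rates.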